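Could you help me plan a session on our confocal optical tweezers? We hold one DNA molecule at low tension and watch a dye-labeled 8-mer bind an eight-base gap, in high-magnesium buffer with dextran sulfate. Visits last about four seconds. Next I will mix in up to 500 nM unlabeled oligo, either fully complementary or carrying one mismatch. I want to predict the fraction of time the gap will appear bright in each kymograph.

Remeasure visit duration at every concentration of each oligo, including zero. A complementary competitor at these levels can markedly shorten visits without any toehold, so assuming four seconds throughout could overpredict brightness.

Try 0, 100, 250 and 500 nM. Fit the mean dwell τ against concentration C with the trial model 1/τ = 1/τ₀ + kC. Count arrivals per second separately, then multiply by τ for the bright fraction. Expect much weaker suppression from the mismatch, and scan faster to catch brief visits.

Findings vary between labs, so check your curve and use pure blocking if it stays flat.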